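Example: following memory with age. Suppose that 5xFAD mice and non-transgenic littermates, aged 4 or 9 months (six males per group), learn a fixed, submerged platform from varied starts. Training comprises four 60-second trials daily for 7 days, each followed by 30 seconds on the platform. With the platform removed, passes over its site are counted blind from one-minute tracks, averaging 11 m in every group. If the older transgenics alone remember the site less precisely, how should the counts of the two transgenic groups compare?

I'll follow the memory from training to the final count. It starts as a location learned from room cues, since varied starts prevent a fixed sequence of turns from working. Could the older transgenics simply get less exposure to that location? Every mouse has 28 trials, each followed by 30 seconds on the platform, so even a slow finder gets the same time there to take its bearings.

Next, the memory has to become swimming. An old or transgenic mouse might swim slowly or float, arriving later and making fewer passes despite knowing where to go. To lose a third of its crossings that way, it would need to cover roughly a third less water. But every group averages 11 m in the minute, about 18 cm per second, so that explanation fails here. What can differ is where those 11 m are spent.

Finally, the path becomes a count. A precise mouse loops tightly over the missing platform, whereas an imprecise one spreads the same distance over a wider area. Near misses are left out of the score, which is why crossings respond to precision even when a mouse still favours the correct quadrant. Could the accurate mice discover that the platform has gone and leave, erasing their advantage? They would have to give up very early, and after a week of consistent escapes I would expect repeated returns during a single one-minute probe. Some late wandering might narrow the gap, but is unlikely to close it.

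So I expect the 9-month transgenics to cross the site fewer times on average than the 4-month transgenics, which should resemble both littermate groups. Counts will be small and individuals may overlap, but the expected drop reflects less precise searching, with swimming distance accounted for.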